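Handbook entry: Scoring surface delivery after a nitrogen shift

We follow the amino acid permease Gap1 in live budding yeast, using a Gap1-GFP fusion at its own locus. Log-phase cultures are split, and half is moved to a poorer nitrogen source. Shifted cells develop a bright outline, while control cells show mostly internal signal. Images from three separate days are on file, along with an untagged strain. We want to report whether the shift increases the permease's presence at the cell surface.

1. Check which fluorophore produces the outline. Many mTagBFP2 fusions in budding yeast show spurious plasma membrane signal that comes and goes between experiments, so their rings need confirming with another tag. This fusion carries GFP, which is not known to share that problem. Proceed with the ordinary comparison, using the existing strain.
2. Compare images taken at identical settings, because a longer exposure can reveal an outline that was always there.
3. Inspect the untagged cells to establish how much signal autofluorescence contributes.
4. Hide the sample names and score the fraction of cells with an outline in a central focal plane. Blinding keeps your expectations from deciding borderline cases.
5. Compare shifted and control cultures within each day, because the independent cultures are your replicates.
6. If the increase holds across days, report that the shift increases Gap1-GFP at the cell periphery. Name the fusion, since any tag can affect a protein in other ways. These images alone do not distinguish newly made permease from permease that was already inside the cell.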